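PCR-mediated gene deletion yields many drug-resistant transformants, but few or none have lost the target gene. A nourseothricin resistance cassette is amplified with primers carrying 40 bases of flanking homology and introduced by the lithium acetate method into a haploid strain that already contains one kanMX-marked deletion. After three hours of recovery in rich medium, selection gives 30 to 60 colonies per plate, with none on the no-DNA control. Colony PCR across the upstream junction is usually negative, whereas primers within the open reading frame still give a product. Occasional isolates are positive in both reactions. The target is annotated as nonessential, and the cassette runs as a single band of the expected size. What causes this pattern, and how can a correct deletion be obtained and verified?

The cassette is most likely replacing the existing kanMX marker. Standard natMX and kanMX cassettes share TEF promoter and terminator sequences, offering hundreds of bases of homology against your 40. Patch transformants onto G418 to check, because those that swapped markers will be sensitive.

Replica plate the existing transformants onto YPD with 200 µg/ml G418 and 100 µg/ml nourseothricin, and screen only double-resistant colonies. If too few remain, add 300 to 500 bases of flanking homology by fusion PCR, or use a marker without TEF sequences. You can also delete the gene in an unmarked strain of opposite mating type and cross.

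Isolates positive in both PCRs are either mixed colonies or carry a correct deletion plus a second gene copy, through duplication, disomy or diploidization. Restreak and retest single colonies. If both products persist, suspect that the gene is needed in this background, possibly through synthetic lethality with the first deletion. Dissect tetrads from a diploid heterozygous for both deletions to see whether single and double mutants survive.

Accept a deletion when both junctions amplify using primers outside the targeting homology, the internal ORF reaction is negative while the parent's is positive, and the original kanMX deletion is intact. Freeze two independent isolates.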